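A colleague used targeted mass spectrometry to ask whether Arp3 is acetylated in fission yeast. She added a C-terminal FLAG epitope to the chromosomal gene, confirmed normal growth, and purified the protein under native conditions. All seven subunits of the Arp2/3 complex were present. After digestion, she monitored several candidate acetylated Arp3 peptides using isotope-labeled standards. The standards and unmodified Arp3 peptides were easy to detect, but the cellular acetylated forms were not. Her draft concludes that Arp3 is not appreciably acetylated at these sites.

The measurement supports a conclusion about Arp3-FLAG, but the draft makes one about native Arp3. A terminal tag can reduce a protein's modification in the cell, and no instrument can detect acetyl groups that were never added.

Her controls leave this possibility open. The standards test detection, while growth and subunit recovery test function and assembly. All can look normal when acetylation is suppressed. Neither the small size of FLAG nor its distance from the candidate lysines settles the matter, because a terminus can be needed for modification elsewhere in a protein.

The essential revision is to measure Arp3 that carries no tag.

1. Start with a strain whose arp3 gene is unaltered, and tag another stable subunit of the complex. If instrument time allows only one more sample, it should be this one.
2. Check that the new bait recovers Arp3 well, using washes that preserve the complex.
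3. Run some eluate on a stained gel. If Arp3 will be excised, make sure it separates from Arp2 and the bait, and confirm its identity from its peptides.
4. Digest and monitor the same candidates with the same standards.
5. Divide the amount of each acetylated peptide by the amount of Arp3, estimated from several peptides that do not span those sites.
6. Compare these ratios with those from Arp3-FLAG prepared in parallel, and repeat with independent cultures.

Acetylation that appears only in untagged Arp3 would implicate the epitope and rule out that strain for further acetylation work. If both preparations are negative, her conclusion is stronger, though still limited to the monitored sites.

Suppression is only a possibility here. The evidence for it rests on unquantified blots of a different protein, and the mechanism is unknown. A partner's tag might also interfere, which she can check with a second bait.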